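## A wrinkly clone can give a mixed culture

In bead biofilm assays, it is unsafe to assume that a culture of a sequenced wrinkly mutant is pure, or to attribute all attached cells and biomass to that mutant. In *Pseudomonas fluorescens*, a wrinkly *wspF* culture can yield roughly a third smooth colonies after one shaken overnight and a 24-hour bead assay, an estimate that rests on bench observation without a measure of starting purity.

Selection for attachment does not guarantee purity. In mixed *P. fluorescens* populations under daily bead transfer, smooth genotypes dominate while *wspF* falls to a small minority.

## Count what goes in and what comes out

Look for smooth colonies in both the inoculum and the bead harvest. A workable procedure is:

1. Grow triplicate overnights in 2 mL Queen's B medium with two 7 mm polystyrene beads at 28°C and 150 rpm.
2. Sonicate for 10 seconds at 30% amplitude, then dilute and plate a sample.
3. Dilute each overnight 1:100 into fresh medium with two beads and grow for 24 hours under the same conditions.
4. Vortex one bead in phosphate-buffered saline for 2 minutes, dilute the suspension, and plate on half-strength T-soy agar.
5. Count smooth and wrinkly colonies at both stages.

Counting reveals mixing without preventing it. It also cannot correct a crystal violet reading from the second bead, because the dye stains cells and matrix from the whole population.

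## Where smooth colonies may come from

Losing WspF raises cyclic di-GMP and cellulose production, making colonies wrinkly. One possible explanation for smooth colonies is that suppressor mutants spread during the overnight. Alternatively, smooth cells may already be in the stock, with their share inflated because a wrinkly clump yields only one colony. Plating detects mixing in either case.

To trace the source, plate the stock alongside overnights and bead harvests from three restreaked wrinkly colonies. Repurify the stock if only it yields smooth colonies; if they recur, try shortening the liquid preculture first, and sequence a few before calling them suppressors.

## Scope and default

The unexpected smooth colonies are known from one SBW25 *wspF* Q185* clone in shaken culture. Other alleles, other wrinkly mutants, static cultures and other species are untested, so treat their purity as unknown until plated.

By default, plate both the inoculum and the bead harvest, and report wrinkly and total colony-forming units separately.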